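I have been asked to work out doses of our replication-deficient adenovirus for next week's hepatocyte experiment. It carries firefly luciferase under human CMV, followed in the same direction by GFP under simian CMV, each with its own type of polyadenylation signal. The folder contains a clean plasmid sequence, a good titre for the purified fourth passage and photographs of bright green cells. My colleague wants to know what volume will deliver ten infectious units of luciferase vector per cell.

Dividing by the titre could greatly overstate the luciferase dose. These promoters share only about 61% identity, yet they can recombine as the virus grows and nearly eliminate the gene between them within three passages. The resulting virus would still grow and glow green, so nothing in my folder excludes this.

I will extract DNA from the purified stock and digest it beside the plasmid, using enzymes that release luciferase as its own fragment. New bands, or a luciferase band that is faint relative to the backbone, would indicate loss. Then I will use qPCR to calculate (luciferase/backbone in virus) divided by (luciferase/backbone in plasmid). That gives the most the intact fraction could be. The evidence for this promoter pair is too thin to predict our value, so until I measure it I will allow that intact genomes may be a small minority.

If much is missing, I will rebuild with human CMV and the unrelated EF1α promoter, keep different polyadenylation signals, and test that stock before quoting a volume.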